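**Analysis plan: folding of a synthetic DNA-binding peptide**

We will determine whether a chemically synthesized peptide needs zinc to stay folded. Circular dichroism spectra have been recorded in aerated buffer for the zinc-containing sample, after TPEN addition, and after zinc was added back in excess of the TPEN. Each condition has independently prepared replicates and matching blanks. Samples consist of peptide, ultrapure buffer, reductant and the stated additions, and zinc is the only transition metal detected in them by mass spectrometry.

Zinc rescue is ambiguous in oxygenated samples containing copper, because TPEN traps Cu(I) as Cu(II) and zinc blocks that capture too. Such samples need a Cu(I)-selective chelator and its copper-loaded control. Ours contain only zinc, so the standard interpretation applies and no further arms are needed.

We will subtract the matching blanks, normalize ellipticity to peptide concentration, and estimate the paired changes after chelation and add-back, with confidence intervals. Loss of structure with TPEN, followed by recovery with zinc, will be reported as zinc-dependent folding.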